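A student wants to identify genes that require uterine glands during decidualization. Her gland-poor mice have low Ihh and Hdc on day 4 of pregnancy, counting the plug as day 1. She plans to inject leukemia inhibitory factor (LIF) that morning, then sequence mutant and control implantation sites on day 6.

What could mislead her? Weak progesterone responses can postpone receptivity, so day 4 LIF may fail, leaving her sequencing undecidualized uterus.

How should she schedule collection? If those transcripts recover on day 5, she should inject 50 µg LIF intraperitoneally then, confirm attachment, and compare day 7 mutants with day 6 controls.

Are the remaining differences caused by missing glands? They could reflect insufficient priming. She should hold both genotypes in diapause with ovariectomy and daily progesterone, reactivate with estradiol plus LIF, and see which differences persist.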